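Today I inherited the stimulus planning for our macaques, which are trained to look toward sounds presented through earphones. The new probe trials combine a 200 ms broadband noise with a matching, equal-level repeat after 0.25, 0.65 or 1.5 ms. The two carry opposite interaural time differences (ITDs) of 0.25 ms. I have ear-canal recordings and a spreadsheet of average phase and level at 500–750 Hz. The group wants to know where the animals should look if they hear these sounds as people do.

Before anything else, I must see whether the louder ear stays the same across frequency. I will plot 2|cos(πf(D+T))| for the lead's ear against 2|cos(πf(D−T))| for the repeat's ear, with f covering the stimulus, D the delay and T the ITD magnitude.

At 0.25 ms the repeat's ear never loses, so I expect looks toward the repeat. At the other delays the curves cross again and again, and I expect looks toward the lead. The spreadsheet would fool me at 0.65 ms. It catches the lead ear's notch near 560 Hz but misses the other ear's at 1,250 Hz. For people, such conflicting level cues seem to amount to little.

The phase column hides something too. Filtered noise surges and fades, with ITDs leaning toward the lead during surges and toward the repeat during fades. The average is neutral, but a listener who favors surges gets evidence for the lead all through the overlap.

To quantify this, I will run each ear's mixture through a 0.2–1.5 kHz gammatone bank and obtain Hilbert phases and envelopes. Interaural phase difference over 2πf gives momentary ITD. Separately for every band and ear, I will differentiate the envelope, subtract the derivative's overlap mean, and divide by its overlap standard deviation to get z. Each moment's weight is the product of the two ears' 1/(1+exp(−z)). I will accumulate weighted ITD histograms from start to finish, average over bands and around 100 tokens, and read their displacement and skew.

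My code passes if the unweighted overlap sits near zero and weighting leaves independent noises unshifted. The animals should get independent-noise probes too, so I can subtract those choices and estimate what the overlap adds.

These expectations come from limited human evidence, and the weighting is unproven even there. I will pilot each monkey near the reversal and promise no gaze angles without calibration.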